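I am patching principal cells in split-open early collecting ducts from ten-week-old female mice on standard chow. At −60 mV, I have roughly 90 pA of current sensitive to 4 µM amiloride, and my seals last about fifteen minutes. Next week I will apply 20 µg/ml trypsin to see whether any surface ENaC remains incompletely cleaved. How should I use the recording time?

Most people would wait for a plateau and compare it with baseline. However, the response ordinarily starts sinking after a high point at 3–5 minutes, and spontaneous upward drift can rival a modest wild-type effect.

Instead, keep taking amiloride off and putting it back, once every two minutes. With trypsin entering at zero, calculate R = ΔI(+3 min)/ΔI(−1 min), where ΔI is the amiloride-sensitive current. Give other cells a sham switch on that clock, and subtract their mean R from each treated value. Only one laboratory's work underlies these times, so try a few pilot cells first.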